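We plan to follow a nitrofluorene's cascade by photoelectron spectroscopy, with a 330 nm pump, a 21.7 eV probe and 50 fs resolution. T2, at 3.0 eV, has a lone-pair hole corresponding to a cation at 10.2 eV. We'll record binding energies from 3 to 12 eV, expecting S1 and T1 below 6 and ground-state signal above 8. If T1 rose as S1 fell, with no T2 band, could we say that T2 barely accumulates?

You would be arguing from one detector's silence about a form unlike the others, which is safe only if that form can give a signal. Ionization tends to preserve the hole, so a triplet with a deep one can probably linger unnoticed when the matching cation lies beyond the probe's reach.

That requires an energy shortfall, and you have none. T2 needs 7.2 eV, leaving 14.5 eV to spare. Its band would also fall inside your window, clear of the others.

So yes, take the ordinary reading: within your sensitivity, T2 either empties much faster than it fills or is bypassed. Fit the S1 decay and T1 rise with sequential kinetics convolved with the instrument response, and report that time constant for T1 formation.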